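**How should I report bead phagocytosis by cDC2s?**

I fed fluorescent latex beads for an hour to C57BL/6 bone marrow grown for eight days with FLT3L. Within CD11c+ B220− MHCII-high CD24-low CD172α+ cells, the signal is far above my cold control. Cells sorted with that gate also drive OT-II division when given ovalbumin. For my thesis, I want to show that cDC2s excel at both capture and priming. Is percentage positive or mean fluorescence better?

**Accepted answer**

People normally summarise the whole gate, but either statistic then pools different cells. Half or more may be CD115+ CX3CR1+ DC-lineage precursors, which are highly phagocytic and poor at priming despite their high MHCII. Your two results probably come from different populations.

Repeat with CD115, CX3CR1 and CD83 added, keeping the staining cold. Define cDC2s as CD115− CX3CR1−, with CD83 distinguishing mature from immature cells. Report frequency, uptake and priming separately for those subsets and the double-positive precursors. Expect the real cDC2s to take up fewer beads while priming strongly.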